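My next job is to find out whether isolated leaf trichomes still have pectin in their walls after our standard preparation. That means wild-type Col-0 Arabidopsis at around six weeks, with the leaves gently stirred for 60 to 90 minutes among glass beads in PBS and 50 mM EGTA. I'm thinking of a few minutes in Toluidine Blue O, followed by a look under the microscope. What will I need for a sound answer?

Mainly I need more time. A five-minute stain colors most vortexed trichomes but leaves most stirred ones washed out, and I could easily mistake that for the chelator having taken the pectin. Both look pinkish purple after an hour or so. That's an observation without figures behind it, so I'll keep an early sample to compare. Ruthenium Red colors either kind evenly, which gives me a separate test for presence, if not for full retention. I'll stain for an hour and read a Ruthenium Red aliquot before concluding anything about loss.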